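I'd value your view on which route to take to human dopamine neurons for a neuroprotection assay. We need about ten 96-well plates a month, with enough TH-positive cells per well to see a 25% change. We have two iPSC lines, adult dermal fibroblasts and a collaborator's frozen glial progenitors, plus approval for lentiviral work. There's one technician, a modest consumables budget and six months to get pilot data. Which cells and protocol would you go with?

I'd use the iPSCs with floor-plate differentiation, because bankable batches make ten plates monthly realistic for one technician.

1. Pattern both lines using a published Kirkeby or Studer protocol, titrating CHIR99021 for each.
2. Bank the better line around day 16, aiming for over 70% FOXA2/LMX1A co-expression.
3. Replate about 40,000 cells per well on polyornithine/laminin, avoiding edge wells, and mature with BDNF, GDNF, ascorbate, cAMP and DAPT until days 35 to 45.
4. By month four, titrate rotenone or MPP+ to roughly 50% TH-cell loss, using antioxidant-free medium. Start with six to eight replicate wells, aiming for a CV below 15%, and confirm across three batches.

Fibroblasts suit ageing questions but yield too little, and the glial supply is limiting. If differentiation stalls by month three, switch to inexpensive LUHMES cells.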